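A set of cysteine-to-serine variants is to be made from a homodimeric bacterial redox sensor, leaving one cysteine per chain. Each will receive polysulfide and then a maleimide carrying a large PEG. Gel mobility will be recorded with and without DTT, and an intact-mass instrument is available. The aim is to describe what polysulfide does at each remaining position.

A shifted band arises when PEG attaches to a chain and slows it. An ordinary thiol gives a thioether that survives DTT, whereas attachment through an added sulfur leaves an S-S bond that DTT cuts. Reversibility thus describes the labeled product. To read it as the earlier state, you must assume that labeling merely tagged what was there. Yet a variant of this kind can run partly or wholly as a dimer unlabeled, and as a reversibly PEGylated monomer after labeling.

The essential step is therefore to look at protein that never receives PEG. Treat 22 µM protein with 0.5 mM polysulfide in 100 mM Tris-HCl, pH 8.0, with 150 mM NaCl, and divide it in three. Leave one part alone, give the second 5 mM maleimide-PEG (10 kDa), and give the third the label followed by 1 mM DTT. Allow 15 minutes at 30 °C per reagent. If the PEG stays on, raise DTT above the label concentration. Run everything unboiled on non-reducing SDS-PAGE.

If the unlabeled part is monomeric, a persulfide is a reasonable reading. If it holds a dimer that labeling removes, you might suspect that the label breaks a sulfur bridge. Someone else could fairly bet on persulfides that pair up during gel preparation unless capped, or on leftover polysulfide opening a plain disulfide.

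As a first try at sorting these out, desalt and repeat, adding a PEG-free sample stopped with N-ethylmaleimide in the loading buffer. A dimer that survives both but still yields to PEG labeling makes the unlabeled lane your starting estimate of crosslinking. One that the quench removes needs acid-quenched intact LC-MS evidence before you call it preexisting.

Finally, measure intact masses with and without 5 mM iodoacetamide. Sulfur adds 32 Da and alkylation 57 Da, so a trapped persulfide adds 89 Da, although monomer masses cannot identify a dimer's linkage. For any variant whose lanes remain at odds, report a DTT-reversible adduct compatible with a persulfide or a labile sulfur bridge.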